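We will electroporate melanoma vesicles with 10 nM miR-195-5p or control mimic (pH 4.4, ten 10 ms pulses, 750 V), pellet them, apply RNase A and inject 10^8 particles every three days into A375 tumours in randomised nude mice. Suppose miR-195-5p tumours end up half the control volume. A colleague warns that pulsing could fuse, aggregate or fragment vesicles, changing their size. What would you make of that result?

If this result misled me, which step would the control have missed? Pulsing could certainly fuse or aggregate vesicles, but both arms receive the same pulses, buffer and RNA concentration. To halve tumour volume through size, one short duplex at 10 nM would have to remodel the vesicles very differently from another. Their charge and chemistry are nearly identical, so I find that unlikely.

The less visible step is loading. Electroporation can precipitate RNA, especially with aluminium electrodes, and precipitates can pellet with vesicles. RNase A may leave some duplex or aggregated RNA intact, so apparent loading could be overstated. However, inert precipitate would tend to weaken the effect, and any that delivered active mimic would still be acting through the miR-195-5p sequence. This bears on the delivery route without explaining away the difference.

I would read the halving as growth suppression by the miR-195-5p preparation, consistent with this microRNA's cell-cycle and survival targets. Your colleague's concern doesn't overturn that comparison, although sizing before and after pulsing would show how closely the particles resemble native vesicles. To claim specifically that encapsulated RNA was responsible, I would add a vesicle-free electroporated mimic control and test nuclease protection with and without detergent.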